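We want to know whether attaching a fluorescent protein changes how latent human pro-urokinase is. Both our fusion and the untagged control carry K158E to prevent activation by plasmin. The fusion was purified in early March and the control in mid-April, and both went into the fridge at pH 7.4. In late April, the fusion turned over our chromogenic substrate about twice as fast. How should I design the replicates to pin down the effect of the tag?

The standard move is to repeat the assay from the same tubes, but that leaves the tag confounded with six extra weeks of storage. K158E blocks plasmin while apparently still allowing urokinase to cut after residue 158. The resulting trace of two-chain enzyme could explain your entire difference.

Purify both constructs again, together, and transfer them directly after dialysis into PBS, pH 7.4, with 10 mM benzamidine. On each measurement day, do any concentrating first, then gel-filter an aliquot of each into plain buffer so the inhibitor cannot depress the rates. Read them straight away at 37 °C, using 100 nM protein and 50 µM substrate beside a blank and a two-chain standard. Never reuse the eluates.

Compare reducing and nonreducing gels each time, remembering that the tag shifts fragment sizes. Plot each construct's rate, relative to the standard, against its age. Support for mutant self-activation is slim and prolonged protection has not been established, so this plot is your check. Upward drift beyond replicate scatter calls for new protein. Credit the tag only if the difference appears in fresh material.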